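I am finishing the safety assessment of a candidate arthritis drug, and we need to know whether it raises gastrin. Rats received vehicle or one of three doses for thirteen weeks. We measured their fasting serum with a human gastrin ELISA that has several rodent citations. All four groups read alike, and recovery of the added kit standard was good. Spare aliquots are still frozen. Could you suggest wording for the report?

Your kit was designed for humans, and nothing here shows that it detects raised rat gastrin. A published human kit can miss established elevations in mice. That evidence is thin, so check directly in rats before writing "unchanged". Recovering human standard does not answer this, and neither does linear dilution.

Alongside those checks, run sera from several rats given sustained, strong proton pump inhibition, with acid suppression verified, and matched untreated rats. Require clear separation of roughly the expected size. If it is missing or strongly compressed, report the run as uninformative and retest your spares with a rat-validated radioimmunoassay.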